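Read that fibroblasts carry large T, an inhibitor of the damage regulator p53, and you might cross p53's target genes off your list. You would be wrong. With intense, lasting DNA damage, those genes can rise and division can stop, probably because some of the restrained protein becomes active.

Or take electrical recordings from neutrophils. People swap chloride for bulky gluconate to eliminate an unwanted current, but gluconate passes through the channel too, and the readings stay inflated. Both times, turned down has been mistaken for gone.

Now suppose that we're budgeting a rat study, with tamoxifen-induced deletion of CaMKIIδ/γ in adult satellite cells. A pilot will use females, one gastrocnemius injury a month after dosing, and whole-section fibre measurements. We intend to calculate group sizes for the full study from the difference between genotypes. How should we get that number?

The calculation takes an unverified knockout as complete, and surviving activity shrinks an effect. Old kinase would be our restrained p53, our lingering current. The pilot could understate the deficit, and we'd order far too many rats, or give up.

In mice, CaMKII seems able to sit in quiescent satellite cells for three months after deletion, so delay is no dependable fix. For rats, check by blotting freshly isolated cells. If it's there, injure once to dilute it, allow complete regeneration, trying eight weeks, and verify loss in a separate cohort's myoblasts. Then reinjure, and base your group sizes on fibres measured 14 days later.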